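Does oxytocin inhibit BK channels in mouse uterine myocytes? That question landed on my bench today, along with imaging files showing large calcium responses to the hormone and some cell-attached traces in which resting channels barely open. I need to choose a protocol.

Oxytocin's calcium rise could activate BK channels and hide inhibition, so I will raise calcium beforehand. I will apply 1 µM ionomycin in saline containing 1.8 mM calcium, await steady activity, then add oxytocin with ionomycin maintained. This supplies openings to inhibit and preserves calcium-dependent signaling that chelation might disable. Using NPo, the mean number of open channels, inhibition equals 1 − NPo(oxytocin plus ionomycin)/NPo(ionomycin). I am extrapolating from limited vascular work, so imaging must exclude a further rise and vehicle controls must measure rundown. The effect's normal size will remain unknown.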